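A search built around one form of a thing reports other forms as absent. Microscopists looking for scabies, for instance, usually record mites, eggs and droppings. Scraping cuts mites apart and hatching breaks eggshells, so a slide holding only fragments may be scanned completely and still be called negative.

Geneticists can likewise miss genes tagged with a fluorescent reporter. Cells sometimes splice out the stretch of RNA just before the reporter, and primers aimed there find nothing although the cells glow. Both searches define their quarry too narrowly.

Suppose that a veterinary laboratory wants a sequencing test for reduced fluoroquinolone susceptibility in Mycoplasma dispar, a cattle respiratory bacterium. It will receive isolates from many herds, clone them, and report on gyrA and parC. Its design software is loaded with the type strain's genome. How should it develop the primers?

That single genome is the microscopist's checklist, and a divergent gene would, like the spliced RNA, lack the expected primer sites. Its mutations would go unreported, making isolates seem susceptible. Worse, the familiar gene could still amplify, leaving no blank to raise doubts.

Whether M. dispar has such a gene needs checking, but Japanese M. bovirhinis commonly does. Its parC′ often holds the only Ser80 substitution, so gyrA, parC and parC′ must be amplified separately to find a GyrA change paired with a change in either homolog. Search M. dispar field genomes with the ParC protein, retain divergent matches other than GyrA, and design primers for each. Validate the resulting predictions against measured susceptibility.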